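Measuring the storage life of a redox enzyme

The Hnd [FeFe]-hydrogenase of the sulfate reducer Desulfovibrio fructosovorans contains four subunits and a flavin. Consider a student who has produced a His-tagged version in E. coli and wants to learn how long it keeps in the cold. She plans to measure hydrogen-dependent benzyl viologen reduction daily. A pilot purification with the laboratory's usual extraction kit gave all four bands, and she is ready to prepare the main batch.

Protein recovery and catalytic survival are separate things. Detergent cocktails, the basis of many kits, can deliver a multisubunit hydrogenase that has lost almost all its activity before storage begins.

The student should instead sonicate in a protective buffer: 50 mM Tris-HCl, pH 7.5, with 150 mM NaCl, 25 mM imidazole, 1 mM dithiothreitol, 2 mM flavin mononucleotide, lysozyme and DNase I. Fear of aeration should not deter her, because saturating buffers with nitrogen and flushing samples with argon can suffice. The suspension is held below 10 °C and given 5-second pulses at about 20% amplitude, with equal rests, until no more protein is released. It is then centrifuged in sealed tubes and purified promptly, with specific activity measured before and after the column.

How widely this sensitivity occurs is unknown, and the additives may account for some or all of the benefit. Lysing halves of one pellet both ways with identical additives tests it for Hnd. Fresh dithionite reportedly prolongs activity in certain related enzymes, so she should also compare its presence and absence, provided her resin tolerates it.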